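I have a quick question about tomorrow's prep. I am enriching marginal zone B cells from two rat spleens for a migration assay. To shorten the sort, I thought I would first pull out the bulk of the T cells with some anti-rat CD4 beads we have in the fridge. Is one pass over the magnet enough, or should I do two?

Skip those beads, because even one pass could cost you half or more of your target cells. Unlike the mouse subset, rat marginal zone B cells are mostly CD4-positive, and nearly half rival T cells in brightness. Expect them to stick while follicular B cells flow through. Deplete with anti-CD3 or anti-TCRαβ instead, and keep CD4 out of the sorter's dump channel too. That loss estimate rests on staining alone, so check your prep by dividing output by input cell numbers for each B-cell subset. Marginal zone recovery should be close to follicular recovery.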